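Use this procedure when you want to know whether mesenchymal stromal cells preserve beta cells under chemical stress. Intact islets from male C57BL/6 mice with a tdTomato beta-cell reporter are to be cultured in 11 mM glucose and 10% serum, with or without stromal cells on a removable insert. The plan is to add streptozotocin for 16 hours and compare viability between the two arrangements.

A quick total-viability reading could credit stromal cells with saving beta cells when the cells spared were of another type.

1. Titrate first, using vehicle and 0.5, 1 and 1.5 mM freshly dissolved streptozotocin. Dose matters most: 1 mM selectively reduces beta cells, whereas 1.5 mM kills nearly all islet cells.
2. Disperse the islets after exposure and add back cells shed into the medium, so that detached cells are represented.
3. Add FVS520 and counting beads for flow cytometry. The beads track recovery, and a heat-killed sample confirms the dead gate.
4. Count living tdTomato-positive and living tdTomato-negative cells. Leave dead cells untyped, because beta cells lose tdTomato as they die.
5. Divide each bead-corrected count per starting islet by its vehicle value. This shows which population fell. If both did, lower the dose.
6. Run the co-culture comparison at a dose that reduces only beta cells, normally 1 mM. Give each arm its own vehicle, since co-culture could alter baseline survival.

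Conclude that stromal cells preserve beta cells only if beta-cell survival itself improves.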